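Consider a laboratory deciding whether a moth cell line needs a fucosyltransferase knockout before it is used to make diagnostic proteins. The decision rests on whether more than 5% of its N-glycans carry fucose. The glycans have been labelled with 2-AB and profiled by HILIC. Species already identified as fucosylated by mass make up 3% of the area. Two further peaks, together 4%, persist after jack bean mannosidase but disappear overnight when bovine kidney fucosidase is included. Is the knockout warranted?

First digest a fresh aliquot with β-N-acetylglucosaminidase alone, and obtain masses for the two peaks. A shift reveals terminal GlcNAc, while the composition settles whether fucose is also present. Fucose contributes 146.06 Da and GlcNAc 203.08 Da.

Simply adding the areas to reach 7% is unsafe because kidney fucosidase can contain up to about 0.2% glucosaminidase. Overnight, that appears sufficient to remove the GlcNAc shielding a minor glycan from mannosidase, so a peak can vanish without ever having held fucose. Core fucose itself gives no such shielding. This explanation is likely but unproven, and lots differ. Test yours for GlcNAc loss from a fucose-free, GlcNAc-terminated standard at the same substrate amount, dose and time.

Then add only the peaks with confirmed fucose to the total. Use their undigested areas, because mannosidase alone can remove much of such a peak. If neither contains fucose, the total stays at 3% and the knockout is unnecessary. If both do, it is warranted. Until then, the decision should wait.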